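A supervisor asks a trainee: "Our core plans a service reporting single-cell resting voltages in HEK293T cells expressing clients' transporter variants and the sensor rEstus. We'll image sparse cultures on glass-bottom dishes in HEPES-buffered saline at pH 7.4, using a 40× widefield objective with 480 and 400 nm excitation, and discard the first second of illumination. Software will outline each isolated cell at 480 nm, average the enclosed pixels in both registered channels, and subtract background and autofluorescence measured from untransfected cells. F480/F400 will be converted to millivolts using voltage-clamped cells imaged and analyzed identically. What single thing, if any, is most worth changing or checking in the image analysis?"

The conversion to millivolts holds only if a given voltage produces the same ratio in client cells and calibration cells. Illumination can photoswitch the sensor, but discarding the first second and imaging identically largely cover that. Its fluorescence is also sensitive to pH. HEPES controls the external pH facing the fluorophore, although acid-transporting variants could still affect sensor inside the cell. Background and autofluorescence are subtracted, and sparse plating limits both neighbouring light and electrical coupling. Outlining at 480 nm could miss cells dimmed by depolarization, but mainly those near the detection threshold.

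The larger issue is what the outline encloses. rEstus is a membrane protein, and some of it resides in the endoplasmic reticulum, Golgi and endosomes, where it fluoresces without sensing plasma membrane voltage. A whole-cell average mixes this pool with the responsive one. Ratioing cancels overall expression but not the proportion held inside, and untransfected cells provide no correction for it.

Identical calibration would absorb this contribution if the proportion were constant. However, the clients' transporters share the sensor's secretory pathway, and overexpressed or misfolded variants can burden it and alter sensor delivery. The internal fraction can therefore vary both between cells and systematically between variants, changing the offset and slope of the calibration. Two cells at the same voltage could then be assigned different values, and measuring more cells would not remove a variant-specific bias.

The most valuable change is to replace the filled outline with a narrow peripheral membrane mask that excludes bright internal structures, applied identically to both channels and to the calibration cells. Because widefield blur will leave some internal light in that band, the revised calibration should be checked in clamped cells expressing a poorly trafficked variant. Whole-cell averaging otherwise carries a real risk of reporting trafficking differences as resting voltage differences.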